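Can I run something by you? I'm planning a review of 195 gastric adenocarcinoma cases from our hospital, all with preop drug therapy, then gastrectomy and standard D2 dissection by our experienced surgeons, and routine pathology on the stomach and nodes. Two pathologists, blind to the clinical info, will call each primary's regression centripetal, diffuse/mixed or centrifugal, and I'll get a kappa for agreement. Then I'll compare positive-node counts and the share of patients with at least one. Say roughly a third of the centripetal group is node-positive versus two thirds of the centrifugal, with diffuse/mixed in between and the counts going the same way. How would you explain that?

I'll follow a metastasis through to your count. Cells leave the primary through lymphatics and lodge in a node, where therapy either spares them or reduces them to scar or acellular mucin. Cleared nodes score as negative, so I'm counting disease that both spread and survived.

Next the node has to be removed, found and sectioned. Could lower retrieval in centripetal cases explain the gap? To turn two thirds into one third, you'd have to miss every involved node in half of that group's node-positive patients. Responding nodes can shrink, and routine sections miss tiny deposits, but I can't see losses that large and selective after standard D2 surgery.

I also wonder what the pattern represents. Assuming centripetal regression leaves central, superficial tumour and centrifugal regression leaves it at the deep, invasive edge, pattern overlaps with residual depth and overall response. That could account for much of the gradient without making it false.

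So I'd read this as a real difference in residual nodal disease. Most likely, therapy that clears the invasive front also tends to clear the nodal deposits it seeded, while a surviving front signals surviving metastases, with mixed responses in between. Comparing within baseline cN, ypT and regression grade would show whether pattern adds independent information.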